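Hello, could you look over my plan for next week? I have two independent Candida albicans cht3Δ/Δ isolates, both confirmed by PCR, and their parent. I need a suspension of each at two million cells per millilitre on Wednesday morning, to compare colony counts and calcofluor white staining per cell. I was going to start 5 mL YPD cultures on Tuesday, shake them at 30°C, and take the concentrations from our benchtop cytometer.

Replace the broth, where these mutants form clusters that each count once and look too bright. On Monday at 18:00, streak all three strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar). Give them 24 hours at 30°C, restreak, and allow 14 more. On Wednesday at 08:00, harvest directly into PBS and wash. They should now be separate, but the evidence is slim, so confirm microscopically that cells per particle match the parent before counting. Report the staining as that of 14-hour plate cultures, since broth results may differ.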